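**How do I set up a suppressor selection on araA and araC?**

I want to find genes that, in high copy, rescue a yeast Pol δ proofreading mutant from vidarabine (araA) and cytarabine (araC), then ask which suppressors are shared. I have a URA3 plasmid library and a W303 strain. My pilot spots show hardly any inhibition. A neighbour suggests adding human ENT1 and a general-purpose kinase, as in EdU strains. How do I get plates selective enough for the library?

**Best answer**

Give the strain two human kinases, adenosine kinase (ADK) and deoxycytidine kinase (DCK). On the medium below, enough drug gets in already, and your cells survive mainly because they struggle to attach the first phosphate. ENT1 plus DCK could leave araA poorly activated, giving you background growth and a misleading list of "araC-only" suppressors. Yeast's own adenosine kinase will not solve that.

1. Integrate one construct at LEU2 in both mutant and parent. Put ADK, for araA, between the TEF1 promoter and CYC1 terminator. Put DCK, for araC, between the ADH1 promoter and terminator.
2. Pour defined plates lacking thiamine, adenine, uracil and leucine. Repair ade2 if necessary. Your library vector will cover ura3, so put empty vector in every pilot strain. Do leave out thiamine, although the idea that this derepresses native transporters is only an inference.
3. Titrate the drugs separately, beginning around 10–20 μM. Spot threefold dilutions of the engineered parent, a kinase-free strain and your engineered Pol δ mutant, which doubles as the positive control. Watch them for five days.
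4. Pick doses that stop the mutant and spare the parent. Confirm them at your intended plating density, then plate the library.
5. Retransform each candidate plasmid and blot for both kinases alongside the starting strains. Anything that lowers kinase expression can rescue growth without affecting replication.
6. Run gemcitabine as a specificity check. It should inhibit the starting mutant and parent about equally, and a plasmid that also protects against it may confer general analogue resistance.

The pair is sufficient in W303, but the assignment of each drug to its kinase comes from known substrate preferences. How much worse ENT1 plus DCK would be on araA is unknown, and you would have to build it to find out. Keep ENT1 in reserve for weak selection despite good kinase expression, and don't assume these plates can be swapped for YPD.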